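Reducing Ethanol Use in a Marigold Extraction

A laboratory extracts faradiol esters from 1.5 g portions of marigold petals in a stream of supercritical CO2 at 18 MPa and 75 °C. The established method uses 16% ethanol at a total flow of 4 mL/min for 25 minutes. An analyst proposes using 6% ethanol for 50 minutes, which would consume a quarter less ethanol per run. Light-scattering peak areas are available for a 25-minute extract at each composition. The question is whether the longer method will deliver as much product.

The answer depends chiefly on where the 6% curve levels off. A conventional calculation treats the extractable amount as fixed and lets solvent strength alter only the speed. Yet the plateau can also fall, possibly because the plant matrix holds solute that the weaker fluid cannot release. That explanation is unproven, and the behavior is not universal: some weak conditions keep extracting and almost close the gap. The analyst must therefore measure the curve for the petals in hand.

First, collect timed fractions at both compositions for at least 50 minutes, with replicates. Convert peak areas to masses with a calibration curve, because a light-scattering detector is nonlinear and can understate dilute late fractions.

Second, plot cumulative yield per gram against the solvent-to-feed ratio, F = flow × time / plant mass. Here, 25 minutes corresponds to about 67 mL/g. A large vessel receiving much less solvent per gram may still benefit from extra time. Avoid plotting percentages of each run's final yield, which conceals unequal plateaus.

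Third, fit Y = A × (1 − exp(−kF)) with a separate plateau A and rate constant k for each composition. A shared A is justified only by converging curves.

Fourth, calculate:

Relative yield = equal-time yield ratio × gain from extra time at 6%.

Suppose the ratio is 0.3. A curve that has already flattened gains a factor of about 1.1 on doubling, giving only a third of the established yield. For a rising curve, the gain may be much larger and must be measured.

Fifth, re-extract the residue with 16% ethanol. Further product shows that a flat curve did not mean exhausted petals.

Finally, optimize ethanol and temperature together, since heating can help at high ethanol and hurt at low ethanol. Select conditions with a high plateau, and economize by ending the run once the curve flattens.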